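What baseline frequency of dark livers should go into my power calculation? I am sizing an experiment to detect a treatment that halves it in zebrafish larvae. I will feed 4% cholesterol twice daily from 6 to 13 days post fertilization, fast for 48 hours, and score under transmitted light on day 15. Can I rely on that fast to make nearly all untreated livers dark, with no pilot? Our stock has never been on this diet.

Yes, that schedule gives dark livers in nearly all cholesterol-fed larvae and leaves controls clear. Scoring a day sooner gives only about two thirds to three quarters, so you would need more animals. The pattern holds in several stocks, but within a single laboratory, so your untried stock warrants one check. Put one clutch on both diets and score it blind on day 15. If separation is poor, examine food preparation and intake and stain with Oil Red O. If it is clean, keep the fast and calculate with a baseline slightly below 100%.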